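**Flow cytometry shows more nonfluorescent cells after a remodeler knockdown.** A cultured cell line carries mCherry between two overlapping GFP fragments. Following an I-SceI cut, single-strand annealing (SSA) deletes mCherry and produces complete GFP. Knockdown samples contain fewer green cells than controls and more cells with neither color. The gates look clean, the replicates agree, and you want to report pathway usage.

Reporting a shift to end joining could count successful SSA as its competitor. Fluorescence requires expression as well as repair, so any or all of the dark cells might contain rebuilt GFP that is silent or has yet to accumulate.

1. Label the dark gate unassigned. Sort live cells from it and recover at least 10–20 clones per condition.
2. Sequence the reporter, including parental and green controls. Intact GFP with mCherry deleted establishes SSA. End joining needs its own junction sequence, and a missing amplicon establishes neither.
3. Find f, the proportion of tested dark clones with SSA, and its binomial interval. Report (green-only cells + f × dark cells)/all live cells, corrected for uninduced background.
4. Measure product over time by junction qPCR, relative to each condition's late value. Compare it with qPCR across the cut site against an uncut locus, since slower cutting can mimic slower repair.

This caution extrapolates from limited yeast evidence. If sequencing finds no hidden SSA, your gates can stand.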